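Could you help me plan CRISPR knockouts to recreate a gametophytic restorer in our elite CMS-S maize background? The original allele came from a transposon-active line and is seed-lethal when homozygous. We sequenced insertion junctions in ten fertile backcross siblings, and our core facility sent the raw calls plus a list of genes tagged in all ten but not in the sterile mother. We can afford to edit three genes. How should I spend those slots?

Rebuild the list before ordering guides, because your gene may already have been dropped. Each pollination selects any grain with a fresh restoring mutation, and many genes can supply one. Some fertile siblings may owe nothing to your allele.

1. Return to the raw calls and keep paternal insertions found in at least eight plants. Assuming 5% independent exceptions, this retains the cause about 99% of the time, against 0.95^10, or 60%, for the facility's rule. That rate is a guess to check in larger families.

2. Verify absences by PCR and cross each noncarrier to a CMS-S plant heterozygous for the original restorer. An ear with about half defective kernels argues against the candidate. A normal ear points to another restorer, so disregard that absence.

3. Pollinate carriers with a normal-cytoplasm nonrestorer. Among recombinants, see which insertion tracks with roughly 50% starch-filled pollen.

4. Give your slots to the surviving genes and target coding exons, since untranslated-region lesions may leave function intact. Accept a gene when independent edits restore pollen and fail to complement the original seed defect.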